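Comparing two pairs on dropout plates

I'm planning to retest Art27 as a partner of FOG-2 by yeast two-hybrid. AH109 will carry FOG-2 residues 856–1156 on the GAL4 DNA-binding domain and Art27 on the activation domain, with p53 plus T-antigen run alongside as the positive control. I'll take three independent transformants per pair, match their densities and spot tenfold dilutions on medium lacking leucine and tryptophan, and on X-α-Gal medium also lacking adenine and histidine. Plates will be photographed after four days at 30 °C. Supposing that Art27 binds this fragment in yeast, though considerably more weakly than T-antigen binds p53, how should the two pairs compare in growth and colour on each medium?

Both pairs should grow about equally well on medium lacking leucine and tryptophan, giving cream to pinkish colonies down to similar dilutions. On the selective X-α-Gal medium, p53 with T-antigen should grow strongly through most of the series and turn deep blue. FOG-2 with Art27 should give thinner, paler blue growth, probably only in the denser spots, and a very weak interaction might barely show by day four.

The first medium selects only for the two plasmids, so it reports loading and viability. The second requires ADE2 and HIS3 expression, while the colour comes from MEL1. Weaker binding generally drives all three less strongly, although the difference is not proportional to affinity.

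Could either fusion activate the reporters alone? It would have to do so strongly enough to pass the stringent double selection, which slight HIS3 leakiness would not. Pairing each with the opposite empty vector is the usual confirmation, but with binding taken as given, the expected ranking stands.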